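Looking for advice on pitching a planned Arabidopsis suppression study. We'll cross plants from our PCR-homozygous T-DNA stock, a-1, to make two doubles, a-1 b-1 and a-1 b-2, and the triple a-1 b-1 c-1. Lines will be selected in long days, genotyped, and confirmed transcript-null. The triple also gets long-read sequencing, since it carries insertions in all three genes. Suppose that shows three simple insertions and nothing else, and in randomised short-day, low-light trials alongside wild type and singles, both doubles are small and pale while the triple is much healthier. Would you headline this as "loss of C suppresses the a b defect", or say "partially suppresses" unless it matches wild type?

Either wording attributes the difference between the doubles and the triple to C, so the lines need to be otherwise equivalent. Randomised trials deal with growth position, transcript checks address leaky alleles, and two b alleles make a peculiarity of one b stock unlikely. Both doubles, however, descend from the same a-1 stock. PCR homozygosity establishes the genotype at A only, and T-DNA stocks often carry additional insertions or rearrangements.

Suppose that stock carries a second lesion that makes plants small and pale when B is lost. Both doubles could inherit it while the triple loses it by segregation. The singles could look normal, and selection in long days might hide the difference until the lines were fixed. You would then see apparent suppression with no contribution from C. Finding three simple insertions in the triple doesn't exclude this, because a healthy line that had lost the lesion would give exactly that result. The sick lines are the ones left unsequenced. This is only a risk, but it affects whether there is an a b defect to suppress at all.

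The direct test is to restore C in the sequenced triple, using a genomic copy under its own promoter. Compare several independent expressing lines with empty-vector controls and the doubles in short days and low light. If the small, pale phenotype returns, suppression is well supported, and you can add "partially" if the triple remains measurably short of wild type. If the plants stay healthy, withhold the claim and sequence the doubles to look for what else they inherited.

Build that complementation into the study now, and hold both headlines until it is done.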